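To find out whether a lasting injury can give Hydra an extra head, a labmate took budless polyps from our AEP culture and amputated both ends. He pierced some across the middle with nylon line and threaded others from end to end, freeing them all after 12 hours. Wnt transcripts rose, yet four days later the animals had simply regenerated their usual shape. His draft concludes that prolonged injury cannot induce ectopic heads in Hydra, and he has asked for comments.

Ectopic head formation after wounding depends on strain. Basel and 105 respond and AEP does not, although all three induce Wnt genes, so his conclusion is too broad. He should repeat the work with Basel alongside AEP, which also checks a strain difference so far supported only for transverse wounds. In the lengthwise group, he must cut away the oral half when the line comes out, because a regenerating oral end suppresses aboral heads even in responsive animals. He can then compare ectopic tentacles per polyp on day four.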